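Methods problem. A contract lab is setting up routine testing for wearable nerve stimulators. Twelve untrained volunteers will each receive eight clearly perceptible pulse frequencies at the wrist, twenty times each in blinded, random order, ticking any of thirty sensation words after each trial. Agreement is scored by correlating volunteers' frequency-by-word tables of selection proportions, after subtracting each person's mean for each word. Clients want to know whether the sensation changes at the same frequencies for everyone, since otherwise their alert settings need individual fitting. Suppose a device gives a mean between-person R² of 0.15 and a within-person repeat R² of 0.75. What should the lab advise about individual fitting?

We can start with the repeat R² of 0.75, which tells us that each volunteer responds to frequency reproducibly. Noise alone therefore can't explain a between-person value of 0.15. The pulses are clearly perceptible and the order is blinded and random, so missed stimuli, expectation and drift are poor explanations too.

Now we look at what is being correlated. Matching tables cell by cell works when a word means the same thing to everyone, as it does on a sensory panel trained against references. Our volunteers are untrained and have thirty words for unfamiliar sensations. Let's imagine two who both feel a sharp change between the fourth and fifth frequencies. One switches from "tapping" to "buzzing", the other from "pulsing" to "tingling". Each repeats well and their boundaries are identical, yet their correlation is zero because the changes fall in different columns. Subtracting word means removes a general fondness for a word, but it doesn't align synonyms. We could thus get these numbers from either different boundaries or different vocabularies, and only the former is the clients' concern.

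The same trials can separate the two. For each person, we calculate the distance between the word profiles for every pair of frequencies, giving an eight-by-eight matrix that doesn't depend on which words carried the change. Large distances between neighboring frequencies locate the transitions. We then compare these patterns across people, using agreement between halves of each person's twenty repeats as the benchmark. We need to compare the transition locations themselves, since whole matrices will correlate simply because distant frequencies feel more different.

We should advise that 0.15 doesn't establish a need for individual fitting, and that acting on it risks charging clients for differences in wording. The lab should rescore the data this way and recommend fitting only if transitions differ reproducibly between people by enough to affect the alert settings.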